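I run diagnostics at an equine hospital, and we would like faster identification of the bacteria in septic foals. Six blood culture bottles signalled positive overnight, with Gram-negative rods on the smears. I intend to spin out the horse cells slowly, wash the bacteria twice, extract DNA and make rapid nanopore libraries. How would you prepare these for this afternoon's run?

Put untreated broth straight into an inhibitor-removal kit such as BiOstic Bacteremia, skipping your preliminary spin and washes. Incubation usually leaves microbial DNA in the majority, so removing horse cells offers only around 1.6 times the useful data and risks impure extracts that ruin the flow cell. Wherever A260/230 falls under 2.2, clean with 1.8× AMPure XP beads, and pool only samples that then pass. Discard reads that map to the horse genome afterwards. That expected gain comes from human blood, so check the equine share of bases in this first run.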